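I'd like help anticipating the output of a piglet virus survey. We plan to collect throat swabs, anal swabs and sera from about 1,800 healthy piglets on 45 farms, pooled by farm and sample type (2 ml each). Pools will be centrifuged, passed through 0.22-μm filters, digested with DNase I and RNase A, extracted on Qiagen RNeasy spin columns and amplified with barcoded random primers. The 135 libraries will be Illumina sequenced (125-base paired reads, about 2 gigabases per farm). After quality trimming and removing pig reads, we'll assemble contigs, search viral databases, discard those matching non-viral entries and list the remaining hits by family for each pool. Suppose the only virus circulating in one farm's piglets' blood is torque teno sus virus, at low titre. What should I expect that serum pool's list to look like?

Let's work out what reaches the amplification tube. Filtration and nucleases leave very little nucleic acid in healthy serum. Torque teno sus virus survives inside its capsid, but it starts at low titre, and we then extract its small DNA genome with a kit designed for RNA. Some DNA does copurify, so we expect inefficient recovery and possibly a miss.

Now we add what the workflow supplies. Silica columns can carry circovirus-like and parvovirus-like sequences, while enzymes can contribute phage and retroviral sequences. These enter after nuclease digestion. They would be minor in a virus-rich anal swab, but here they need only rival a trace of real template, and random primers amplify both. Our filters won't reliably remove them, because they aren't pig sequences and their best matches really are viral.

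So we should expect a list of several families, probably dominated by reagent background, such as Circoviridae or other small circular DNA viruses, parvovirus-like hits and phages. Anelloviridae may be a minor entry or absent. Read literally, that list would give these piglets infections they don't have. We should sequence blanks taken through the same column and reagent lots, flag shared contigs, and confirm candidates, including torque teno sus virus, by specific PCR after a different DNA extraction method.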